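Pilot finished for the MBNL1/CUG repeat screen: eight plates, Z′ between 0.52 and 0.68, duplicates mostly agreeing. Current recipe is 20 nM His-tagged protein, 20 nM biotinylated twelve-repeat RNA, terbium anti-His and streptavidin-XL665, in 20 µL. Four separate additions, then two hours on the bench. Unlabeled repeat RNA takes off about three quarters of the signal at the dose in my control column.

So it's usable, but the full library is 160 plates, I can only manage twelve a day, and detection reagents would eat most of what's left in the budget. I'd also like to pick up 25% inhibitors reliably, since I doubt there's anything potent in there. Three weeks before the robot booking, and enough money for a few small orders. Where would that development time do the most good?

I'd spend it on getting to 10 µL with two additions. That halves the detection bill, and fewer dispenses should help precision. Order white low-volume 384-well plates now.

In week one, cross-titrate protein and RNA from 2.5 to 20 nM, scaling detection reagents alongside. Choose the lowest pair that keeps the noise down and responds well to a partial competitor dose. Also run a full competitor curve against no-protein wells. If it reaches background, your control is simply underdosed, and raising it improves Z′. If it plateaus, try 0.01% Tween-20 and a little tRNA for nonspecific binding.

In week two, premix protein with terbium antibody and RNA with streptavidin-XL665, letting compounds meet the protein first. Compare against four additions, since preloading streptavidin can make competition harder, and add it last if so. Check premix stability and read at one, two and four hours. A stable signal lets you stagger plates and perhaps beat twelve daily.

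Use week three to rehearse with scattered wells giving 25% inhibition. At Z′ 0.6, a three-SD cutoff sits near 20%, so you'd miss roughly a quarter of them. At 0.7, you'd catch nearly all.

If 10 µL is too noisy, settle for 15. Either way, screen once, pick from about 15% inhibition, and retest in triplicate with a biotinylated His-peptide counterscreen.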